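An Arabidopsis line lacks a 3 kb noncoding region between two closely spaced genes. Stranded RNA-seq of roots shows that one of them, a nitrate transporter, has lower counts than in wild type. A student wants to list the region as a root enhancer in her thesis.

**1. What is the usual inference, and where does it fail?**
Lower counts are taken to mean lost activation. But deletions can also remove terminators on both strands, letting surviving, possibly unannotated promoters transcribe into neighbors. Antisense extension may lower expression.

**2. What should she examine?**
She should plot each strand's uniquely mapped root coverage across the region and both genes, comparing genotypes. Faint mutant-only signal running from the breakpoint into the transporter is the warning sign.

**3. What can she write if it appears?**
This allele lowers transporter expression, but the region's normal role remains unknown.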